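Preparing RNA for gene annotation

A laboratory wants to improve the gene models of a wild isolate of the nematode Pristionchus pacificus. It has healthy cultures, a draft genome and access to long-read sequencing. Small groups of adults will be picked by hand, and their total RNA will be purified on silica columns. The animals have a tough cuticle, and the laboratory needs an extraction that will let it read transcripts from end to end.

The decisive choice is how the cuticle is opened. Bead-mill the intact animals, with no digestion beforehand. The customary warm incubation in detergent and proteinase K can substantially degrade RNA, probably because nucleases remain active during slow lysis. Subsequent shearing and column purification cannot repair the breaks. Fragments still count toward concentration, so the yield looks normal. Milling alone recovers about as much RNA and leaves it essentially intact.

Place washed animals in 350 µL of RLT buffer containing 1% beta-mercaptoethanol, with a 5 mm RNase-free steel bead. Mill immediately at room temperature for two 2-minute periods at 20–30 Hz, reversing the rack between them. Centrifuge at full speed for 3 minutes, mix the supernatant with an equal volume of 70% ethanol, and purify on an RNeasy column.

This advice rests on limited evidence from C. elegans, so another species needs a pilot. Try these starting settings on three pools of about 30 animals, measuring yield by fluorometry and integrity by capillary electrophoresis. Look for sharp ribosomal peaks and an RNA Quality Number of at least 8.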